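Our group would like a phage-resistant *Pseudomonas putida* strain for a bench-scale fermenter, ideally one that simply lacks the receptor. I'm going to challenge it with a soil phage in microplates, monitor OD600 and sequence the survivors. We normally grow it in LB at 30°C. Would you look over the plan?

Selecting in LB is standard, but a phage can multiply there without killing enough cells to bring resistant mutants forward. Two related LUZ24-like phages behave this way on *P. aeruginosa* PAO1. In acetate minimal medium they clear that host and select mutants without the Psl receptor.

Is changing medium certain to work for you? No. Reports from different labs conflict, the effect isn't established in *P. putida*, and some O-antigen phages kill less well in minimal medium. It is a sensible first thing to try if LB killing is weak.

Run LB beside MOPS medium with 20 mM acetate, calcium chloride and ferrous chloride. Seed triplicates at 10⁵ CFU/mL, give each either one phage per cell or none, and take hourly readings for a day at 30°C.

Then select with about 10⁵ cells and 10⁸ PFU per 200 µL well for 36–48 hours. Purify through three streaks, confirm resistance, sequence against the parent, and test adsorption and complementation. Use the medium where infected wells clear and controls grow, favoring LB in a tie.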